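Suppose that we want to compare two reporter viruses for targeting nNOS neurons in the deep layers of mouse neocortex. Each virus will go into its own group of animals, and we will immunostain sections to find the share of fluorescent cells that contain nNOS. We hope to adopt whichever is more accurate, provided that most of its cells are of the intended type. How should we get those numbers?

The usual approach is to fix for two days in 4% PFA and treat every unstained soma as off target, which confuses undetected protein with absent protein. Apart from background,

stained share = correctly targeted share × detection rate.

If detection were 40%, even a perfect virus would score 40%, and both candidates would fail. Detection must therefore be raised before accuracy is judged.

For long-range inhibitory neurons in mouse hippocampus, it depends strongly on fixation. About a third of labeled somata stain after the long 4% treatment, and about three quarters after brief 1%. The corresponding gain in neocortex is not established, so take that recipe as your starting point.

Drop-fix both groups identically in 1% PFA for under 24 hours. Stain 50 µm sections with rabbit anti-nNOS (Cayman 160870, 1:1000). Count somata, and separately count cells with signal only inside their dendrites. Because background would inflate the scores, check no-primary sections and preferably nNOS-knockout cortex. Choose between the viruses using these lightly fixed brains.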